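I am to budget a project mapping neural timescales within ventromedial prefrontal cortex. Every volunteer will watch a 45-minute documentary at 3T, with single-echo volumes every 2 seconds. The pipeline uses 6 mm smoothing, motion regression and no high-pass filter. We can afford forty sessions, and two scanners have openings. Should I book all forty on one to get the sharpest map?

The obvious worry is that runs might be too short for estimating slow decay, but 45 minutes spans many decays of tens of seconds.

What bothers me more is that I will rank places that aren't measured equally well. If measurement quality enters the score, extra replicates just make the wrong ranking more precise. I remember that heat-set legume gels can test soft, probably because of trapped bubbles, and have their protein network blamed. Crushing more samples wouldn't expose that.

My score is autocorrelation decay time, and my unevenness is signal loss beside the sinuses. I would have guessed that noise shortens decay. In smoothed data like ours, though, voxels with a low temporal signal-to-noise ratio (tSNR) can decay more slowly, probably because breathing, movement and drift add sluggish fluctuations. I could spend forty sessions locating the worst signal and call it the longest neural memory. Other labs report mixed results, so I need to see our own relationship.

I'll book twenty sessions on each scanner. I'll save voxel means before denoising, divide by temporal standard deviations to get tSNR, and plot decay against it. Then I'll regress out tSNR within each dataset and correlate the two residual maps, reporting what agrees as reproducible structure beyond tSNR, with its neural origin still open.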